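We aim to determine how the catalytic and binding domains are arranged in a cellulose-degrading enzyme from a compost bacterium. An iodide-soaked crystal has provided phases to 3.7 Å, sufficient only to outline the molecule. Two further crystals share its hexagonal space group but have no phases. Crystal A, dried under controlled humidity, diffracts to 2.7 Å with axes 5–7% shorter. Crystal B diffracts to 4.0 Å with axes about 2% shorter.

Crystal B will be the initial partner for cross-crystal averaging, despite its lower resolution. Drying may have rearranged the domains in A, and a single transformation would then blur them together. We will mask the molecule, refine an operator starting close to identity, and average with B's amplitudes. Each domain will then be excised from the improved map and located independently in A by molecular replacement, providing phases for building at 2.7 Å. Because this sequence has little precedent, we will proceed only if averaging reveals clearer secondary structure.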